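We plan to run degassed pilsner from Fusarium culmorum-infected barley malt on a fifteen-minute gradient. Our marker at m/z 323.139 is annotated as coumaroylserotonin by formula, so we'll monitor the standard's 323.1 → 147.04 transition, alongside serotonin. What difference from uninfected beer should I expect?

Possibly none in that channel. You have identified one component of a mixture by size, and anything equally large inherits the expected name. Similarly, a lipid-linked oligonucleotide travels in an albumin-sized plasma peak that can persist without albumin, possibly because another protein of that size carries it.

Here an isomer has inherited the name, so your transition could stay flat while the marker rises, falsely suggesting no response.

In such beer, the marker gives cinnamoyl at 131.05 instead of coumaroyl at 147.04, placing its extra oxygen on the amine. Elevated serotonin doesn't rescue the annotation. Add 323.1 → 131.05, optimized on infected-beer extract, and look for the increase there. Since few brews have been examined, also spike in coumaroylserotonin, which should elute separately.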